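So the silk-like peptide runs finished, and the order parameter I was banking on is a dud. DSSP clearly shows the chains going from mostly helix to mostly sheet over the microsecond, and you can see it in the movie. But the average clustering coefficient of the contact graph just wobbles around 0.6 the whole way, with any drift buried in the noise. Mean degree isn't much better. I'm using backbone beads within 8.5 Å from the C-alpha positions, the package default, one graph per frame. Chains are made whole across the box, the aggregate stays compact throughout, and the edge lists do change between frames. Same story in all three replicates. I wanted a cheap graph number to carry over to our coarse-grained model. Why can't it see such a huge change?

The 8.5 Å cutoff is the likeliest cause. Clustering counts triangles, and at that distance both helices and sheets are full of them, while degree mainly reports density. Near 5.5 Å, helical contacts two and three residues apart still close triangles, whereas sheets form few. Nothing suggests the runs are faulty.

Recompute both averages from 5.0 to 8.5 Å, in 0.1 Å steps between 5 and 6, keeping sequence neighbours linked. Near 5.5 Å, clustering should fall as helix disappears. The window is narrow, and by 5.0 Å little beyond the backbone remains. It applies to well-resolved folded proteins, so thermal motion and sheet stacking could blur it in your aggregate.

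If it stays noisy, split your edge lists by chain and sequence separation, and take the fraction of possible i to i+4 contacts present within chains. Those C-alpha pairs sit about 6 Å apart in a helix and 13 Å in a strand, so even your current cutoff should show a clear drop.

Both mainly measure helix loss, so add a sheet count to distinguish sheet from coil. At about 5.5 to 6 Å, count residues in ladders, where a contact (i, j) continues as (i+1, j+1) or (i+1, j-1) for at least three pairs. Include only pairs between chains or more than four residues apart.

Tune each cutoff against DSSP on one replicate and test on the other two, using coordinates mapped to your coarse-grained beads, since bead placement can shift the window. If ladders are noisy, fall back on the C-alpha pseudo-dihedral, roughly 50 degrees in helices and near 180 in strands. Also check that your coarse-grained model permits the transition, because standard Martini fixes secondary structure.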